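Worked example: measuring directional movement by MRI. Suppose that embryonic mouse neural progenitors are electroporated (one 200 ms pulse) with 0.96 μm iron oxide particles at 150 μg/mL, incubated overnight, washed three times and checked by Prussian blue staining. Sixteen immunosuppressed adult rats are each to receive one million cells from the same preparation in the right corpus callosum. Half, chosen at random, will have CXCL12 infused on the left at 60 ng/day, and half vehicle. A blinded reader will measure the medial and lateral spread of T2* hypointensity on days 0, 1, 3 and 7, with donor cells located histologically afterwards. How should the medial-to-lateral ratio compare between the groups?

My first question is whether electroporation and iron loading change the progenitors, perhaps impairing proliferation or differentiation. Both groups receive the same preparation, so any damage is shared and cannot itself create a directional difference. It would fail to cancel if it abolished motility or CXCL12 sensing, but that requires much more than modestly slower division. Cells generally remain motile with these coated particles inside them, and a week of migration depends little on their eventual differentiation.

Next I consider whether the dark region has the same meaning in both groups. Blooming enlarges it, and injection pushes cells along the callosal fibres. These effects should be similar across groups and are captured on day 0. Adding a similar blooming margin to both distances pulls the ratio towards one, so it would mute a real difference. The vehicle infusion matches the cannula injury and fluid flow.

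One error need not cancel: CXCL12 can attract host phagocytes, which may have taken up particles from dead donor cells. To explain the result, though, enough loaded phagocytes would have to leave the graft and lead the medial front. I would expect most to stay near the debris and injection injury over this week, while embryonic progenitors express CXCR4 and are well equipped to follow the signal. The planned histology can check this, provided donors are identified by a mouse-specific marker alongside the iron.

I therefore expect similar ratios, near one, on day 0, little separation on day 1, and a higher medial-to-lateral ratio with CXCL12 emerging around day 3 and clearest by day 7. Vehicle animals should stay nearer baseline, perhaps with some medial drift towards the cannula injury. Donor cells at the medial edge would confirm directed migration towards the infusion.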